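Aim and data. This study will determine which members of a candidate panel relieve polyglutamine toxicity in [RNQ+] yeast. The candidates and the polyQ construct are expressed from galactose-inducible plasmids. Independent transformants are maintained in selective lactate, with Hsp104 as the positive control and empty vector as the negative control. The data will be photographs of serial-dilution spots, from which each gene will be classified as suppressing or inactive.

Scoring. The usual first choice is to spot lactate cultures directly and disregard isolated colonies. That risks false negatives, because rapid aggregation can reduce even co-induced Hsp104 to sparse growth. Our primary comparison will therefore use cultures held overnight in selective 2% galactose, then density-matched and spotted. A hit must reproducibly show uniform growth while equally treated vector remains inhibited. Direct spots will be run alongside, and their colonies tallied. Recurrence with a candidate but not with vector will count as supporting evidence, plausibly reflecting progressive Rnq1 seed loss, although that mechanism is not firmly established.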